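A measurement that cannot tell a group from an individual finds too few individuals and credits each with too much.

In staphylococcal biofilm tests, a cluster of cells grows into one colony, just as a lone cell does. An enzyme that digests the biofilm's matrix can split clusters, which probably raises colony counts and can conceal extra killing by an antibiotic.

At overexcitable fly synapses, small spontaneous voltage signals are taken to represent one packet of transmitter each, but probably often contain several. Dividing the response to a nerve impulse by this inflated unit gives too few packets. Both methods depend on an unverified "one".

**Exercise**

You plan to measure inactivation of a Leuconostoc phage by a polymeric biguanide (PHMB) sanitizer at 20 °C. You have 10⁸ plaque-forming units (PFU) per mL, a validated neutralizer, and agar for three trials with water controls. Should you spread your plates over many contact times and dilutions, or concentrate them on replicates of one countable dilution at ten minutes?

**Solution**

The unverified "one" here is the plaque. Like the colony or the voltage signal, it can arise from several units, so a treatment that joins units will seem to eliminate them. PHMB can clump lactococcal phages without destroying them, and may do so to this phage. Clumps of a hundred would in principle mimic two logs of kill. Replicate plates would share that bias, and the neutralizer control, which involves no active sanitizer, would miss it.

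Spread the plates. Sample at 0, 2, 10, 20 and 30 minutes, and plate successive tenfold dilutions past the first expected blank. Look for counts that fail to fall tenfold and titers that climb again beyond the control's scatter. If either recurs, report suspected aggregation and give no kill figure. There is no validated way to disperse these clumps. If neither appears, report a log reduction in PFU, and seek electron microscopy to distinguish stable clusters from broken particles.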